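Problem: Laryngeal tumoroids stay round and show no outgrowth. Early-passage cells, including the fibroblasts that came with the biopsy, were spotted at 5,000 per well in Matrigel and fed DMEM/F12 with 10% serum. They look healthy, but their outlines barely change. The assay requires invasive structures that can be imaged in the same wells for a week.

Remedy: Change the medium and keep the gel as pure Matrigel at 4 mg/mL. Feed equal volumes of complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by cancer-associated fibroblasts. This mixture encourages invasion while sustaining the stromal cells.

Do not add collagen I to provoke outgrowth. Densely packed fibroblasts pull on its fibres and can collapse the gel in about five days, and no safe concentration is known. Experience with this fix is limited, so inspect untreated wells from each isolate for retraction through the final day.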